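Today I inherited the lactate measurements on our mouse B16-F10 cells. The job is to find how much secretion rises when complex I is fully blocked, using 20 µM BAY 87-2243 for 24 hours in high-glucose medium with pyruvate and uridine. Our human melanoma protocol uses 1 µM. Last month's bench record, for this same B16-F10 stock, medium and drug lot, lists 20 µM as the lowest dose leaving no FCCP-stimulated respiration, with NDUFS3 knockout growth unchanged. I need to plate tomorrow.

My first thought is whether the concentration belongs to these cells. Complex I doses go wrong when they are carried over from a datasheet or another model, particularly from human to mouse, where this compound can need something like twenty times more. A partly blocked culture may still grow slowly enough to look convincing.

Nothing has been carried over here. The dose was set against maximal respiration in the very cells and medium I will use, with the same lot of drug. The knockout was unaffected, so the gap between this protocol and the human one gives me no reason to lower it. I will use 20 µM as written, without another titration.

Tomorrow I will seed matched drug and vehicle wells, plus cell-free wells for background. Once the cells attach, I will give them fresh medium and dilute 20 mM stock a thousandfold, with 0.1% DMSO in the controls. After 24 hours I will assay the medium, subtract background lactate, and normalize to average cell number over the interval.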